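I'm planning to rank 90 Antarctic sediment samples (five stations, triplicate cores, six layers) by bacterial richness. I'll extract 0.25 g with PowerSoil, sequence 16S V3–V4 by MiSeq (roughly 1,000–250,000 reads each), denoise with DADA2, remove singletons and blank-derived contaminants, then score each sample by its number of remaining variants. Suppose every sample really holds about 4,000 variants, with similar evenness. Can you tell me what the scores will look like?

The scores will vary enormously, and your ranking will mostly reproduce the ranking by read count, even though true richness is identical.

A sample with 1,000 reads cannot show 4,000 variants. Most will be missed or seen only once, and DADA2 needs repeated reads to call a variant, so expect roughly tens to a couple of hundred. At 250,000 reads, there are about 60 reads per variant on average, and you could recover a few thousand, depending on how many are rare. Scores plotted against depth will therefore rise steeply and then bend towards a plateau. Removing singletons and contaminants won't correct this, and if deeper layers yield fewer reads, you will see a convincing but false decline down the cores.

Compare samples at equal depth or coverage. Use rarefaction curves to choose a cutoff, perhaps 20,000 reads, and resequence or omit samples below it. Ideally, subsample before denoising, because DADA2's detection itself depends on depth. The scores should then cluster below 4,000, with the remaining rank order being essentially noise.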